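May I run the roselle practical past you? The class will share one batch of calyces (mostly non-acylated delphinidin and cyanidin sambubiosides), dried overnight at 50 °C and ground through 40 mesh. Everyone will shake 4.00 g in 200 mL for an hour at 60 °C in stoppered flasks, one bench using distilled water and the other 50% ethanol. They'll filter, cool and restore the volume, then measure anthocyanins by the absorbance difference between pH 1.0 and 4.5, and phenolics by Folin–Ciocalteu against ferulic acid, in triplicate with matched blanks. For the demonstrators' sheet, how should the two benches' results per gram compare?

I'll follow the pigment from the powder onward. Drying and grinding losses are shared, so the first place the benches could diverge is extraction. Would water leave much behind? These sambubiosides are very water-soluble, the particles are under about 0.4 mm, and 50 mL per gram for an hour at 60 °C is generous. Ethanol may release somewhat more of the less polar or wall-associated phenolics, but roselle's main ones, including its caffeoylquinic acids, dissolve well in warm water. Liquid held in the filter cake costs both benches a similar small fraction.

Could the pigment degrade in unacidified water? Roselle's own acids should bring the extract to roughly pH 2.5–3, where its anthocyanins have half-lives of many hours at 60 °C. I'd expect only a small loss in either solvent.

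Then I reach the cuvette. Ethanol can shift anthocyanin absorbance, but these extracts need roughly ten- to twentyfold dilution in buffer, leaving only a few percent. It is similarly diluted in the Folin assay, and both benches use the same ferulic acid standard, so I see little room for a solvent artefact.

For the sheet, I'd write that the benches should obtain broadly similar anthocyanin and phenolic values per gram, with water matching or falling modestly below 50% ethanol. As a rough guide, gaps of 10–20% would be unsurprising, with any ethanol advantage likelier in the phenolics, reported as ferulic acid equivalents. A twofold gap should prompt a check of dilutions, buffer pH and filtrate clarity.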